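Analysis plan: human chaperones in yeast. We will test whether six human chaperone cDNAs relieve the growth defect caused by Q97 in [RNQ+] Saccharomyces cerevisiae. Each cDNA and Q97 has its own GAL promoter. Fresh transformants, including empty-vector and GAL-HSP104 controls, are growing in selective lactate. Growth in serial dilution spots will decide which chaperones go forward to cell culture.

Hits will be called from cultures grown overnight in selective 2% galactose before spotting, and must show reproducible, even growth while identically treated empty vector stays inhibited. Q97 aggregates within hours, so spotting straight from lactate can leave even Hsp104 with only scattered colonies. Preculture probably allows gradual loss of Rnq1 seeds. Because evidence is limited, we will pilot both routes with our controls. We will also spot every strain directly and count its isolated colonies. Those recurring with a chaperone but not with empty vector will count as support for suppression.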